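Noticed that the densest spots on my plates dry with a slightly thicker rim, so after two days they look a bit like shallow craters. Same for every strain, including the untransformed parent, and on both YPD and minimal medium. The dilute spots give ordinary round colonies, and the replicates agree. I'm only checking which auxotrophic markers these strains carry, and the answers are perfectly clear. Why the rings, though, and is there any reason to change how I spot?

The rings are normal, and there's no reason to change how you spot. It's essentially the coffee-ring effect: as the drop dries and soaks in, liquid flows toward its fixed edge and carries cells with it, so the rim starts with more cells than the middle.

Growth then exaggerates the difference. Cells at the edge draw nutrients from the unused agar around them, while those in the crowded center compete and slow down sooner, leaving a shallow crater. Dilute spots have too few cells to form a continuous rim, so you see ordinary colonies. Getting the same pattern in the parent and on both media fits this explanation.

If you ever want more even spots for a figure, I'd try these in order:

1. Use fewer cells. Starting at an OD600 of about 0.1 to 0.5, followed by fivefold or tenfold dilutions, makes the top spot less crowded.
2. Let fresh plates dry for a day or two at room temperature, or 20 to 30 minutes with the lids off in a hood, so the drops absorb quickly.
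3. Spot about 3 µL without touching the agar, and leave the plates level until the liquid has disappeared.

For marker checks, just bear in mind that a very dense spot can show a faint film on medium lacking a required nutrient, because the cells carry some reserves with them. Colonies in the dilute spots are the better guide. Yours are clear and the replicates agree, so record the genotypes and carry on.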